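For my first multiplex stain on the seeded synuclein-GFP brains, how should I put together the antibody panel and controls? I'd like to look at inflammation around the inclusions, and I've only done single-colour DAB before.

I'd use four channels: DAPI, native GFP, rabbit anti-pS129 with Alexa Fluor 568, and goat anti-Iba1 with Alexa Fluor 647. On adjacent sections, replace Iba1 with chicken anti-GFAP for astrocytes, which can themselves hold most late inclusions. Identify inclusions by intense, compact GFP and score pS129 afterwards, because those in microglia or dying cells can lack it. Once you're confident calling them by GFP, you can swap pS129 for rat anti-CD68 to assess phagocytic microglia. These hosts avoid anti-mouse secondaries, which pick up endogenous IgG in inflamed tissue.

Block free-floating sections for an hour in 5% donkey serum with 0.3% Triton X-100. Incubate with the primaries together overnight at 4°C, starting around 1:500 for Iba1 and 1:1,000 for pS129 and GFAP. Wash three times for ten minutes, then apply cross-adsorbed donkey secondaries at 1:500 for two hours in the dark. Wash again, add DAPI and mount in antifade. Avoid goat serum, and skip heat retrieval, which quenches GFP.

Titrate each antibody alone first, since fluorescence often needs more than DAB. Include an unstained section for autofluorescence, a no-primary section, and single-primary sections with all secondaries to reveal cross-reaction and bleed-through. Your biological control is a PBS- or monomer-injected transgenic of the same age, because the opposite hemisphere can develop pathology. Use it to set your GFP intensity and size thresholds too.

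Collect sequential confocal stacks at fixed settings, away from the needle track. Watch for lipofuscin in older brains, which glows in several channels and mimics engulfed inclusions. TrueBlack after staining suppresses it well, and anti-GFP in another channel helps confirm that pS129-negative inclusions are real.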